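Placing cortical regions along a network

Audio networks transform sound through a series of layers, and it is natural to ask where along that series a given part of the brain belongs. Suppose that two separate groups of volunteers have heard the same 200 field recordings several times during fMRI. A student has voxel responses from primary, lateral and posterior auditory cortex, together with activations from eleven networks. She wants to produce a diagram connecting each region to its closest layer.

The tempting procedure is to find the closest layer in one group and confirm it in the other. Such replication, however, holds the definition of "closest" fixed. Regression asks whether a layer's units can be reweighted to predict the region, so surplus features cost little. Representational similarity analysis (RSA) asks whether the layer as it stands separates sounds as the region does, so surplus features count against it. With neither definition established as correct, the student needs both.

For regression, she fits cross-validated ridge models from each layer's time-averaged activations to each voxel. She scores them as held-out r²/(reliability of measurements × reliability of predictions), then takes the median best layer within each volunteer's region.

For RSA, she computes 1 − Pearson r between patterns for every pair of recordings. Each volunteer's region is assigned the layer whose dissimilarities give the largest Spearman correlation with its own. She scores this choice on held-out recordings, using each volunteer's correlation with the others' average as a ceiling. This requires multivoxel patterns, so it cannot verify single-voxel assignments.

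She retains networks that predict better than a spectrotemporal filterbank and averages relative depth, (index − 1)/(number of layers − 1), across volunteers.

The central comparison follows. Over all network-region pairs, she correlates depths between the groups within each metric, and then between the metrics. A metric that disagrees with itself is noisy. Metrics that agree with themselves much better than with each other are giving different answers, which a larger sample is unlikely to reconcile. Evidence on the size of this gap is narrow, so she must measure it for her own recordings.

Finally, she tests regional differences under each metric with paired signed-rank tests across networks, and checks that permuting weights within layers abolishes them. Her diagram becomes two neighboring plots of primary against non-primary depth, with a point for each network. Layers are named without qualification only where the metrics concur. The shared finding may be simply that non-primary cortex lies deeper.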